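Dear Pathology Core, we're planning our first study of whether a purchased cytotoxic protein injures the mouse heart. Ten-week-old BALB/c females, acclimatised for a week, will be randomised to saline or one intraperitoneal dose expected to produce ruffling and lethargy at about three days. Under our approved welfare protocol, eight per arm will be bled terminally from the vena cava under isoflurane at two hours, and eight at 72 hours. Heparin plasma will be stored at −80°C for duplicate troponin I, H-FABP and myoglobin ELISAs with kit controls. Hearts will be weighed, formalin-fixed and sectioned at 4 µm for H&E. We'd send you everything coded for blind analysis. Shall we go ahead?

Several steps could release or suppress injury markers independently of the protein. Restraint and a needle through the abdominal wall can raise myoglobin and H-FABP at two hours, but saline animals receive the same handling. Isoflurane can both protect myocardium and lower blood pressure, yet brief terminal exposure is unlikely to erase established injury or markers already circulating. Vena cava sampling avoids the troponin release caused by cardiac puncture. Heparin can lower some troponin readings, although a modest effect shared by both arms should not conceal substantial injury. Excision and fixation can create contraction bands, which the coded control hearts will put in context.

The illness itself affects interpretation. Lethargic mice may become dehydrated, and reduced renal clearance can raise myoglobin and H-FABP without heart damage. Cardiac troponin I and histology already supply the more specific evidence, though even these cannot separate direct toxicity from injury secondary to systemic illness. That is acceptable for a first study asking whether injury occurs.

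Would a negative result be equally interpretable? These markers stay high only during leakage and for a limited time afterwards. At two hours, the protein may not yet have damaged any myocytes. By 72 hours, release may have subsided, since outward illness can lag behind organ injury. An entire rise and fall could fit between the bleeds, while the mice look healthy. H&E might catch extensive necrosis, but could miss scattered or subcellular damage, so an injured heart could pass every test.

The schedule should therefore be revised first. Add terminal bleeds with matched saline controls at about 24 and 48 hours, plus 6–8 hours if animals allow. The duration of a rise can vary between models and laboratories, so both days are needed to check its course here.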